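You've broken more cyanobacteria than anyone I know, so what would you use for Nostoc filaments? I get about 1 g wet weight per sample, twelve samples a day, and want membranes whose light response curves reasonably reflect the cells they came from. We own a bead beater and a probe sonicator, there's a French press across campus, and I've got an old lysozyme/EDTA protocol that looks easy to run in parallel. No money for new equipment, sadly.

I'd use the bead beater. It copes with Nostoc and treats twelve samples quickly and alike, which matters most when comparing curves.

Wash the filaments to remove loose mucilage, then suspend each gram in about 3 mL of 50 mM HEPES (pH 7.0), 10 mM MgCl₂, 5 mM CaCl₂ and 1 M betaine to protect oxygen evolution. Add an equal volume of 0.1 mm beads and try five 20-second bursts, with two minutes on ice between them. Clear at 3,000 g for five minutes, then pellet at 40,000 g for 30 minutes, all cold and dim. On a spare sample, find the fewest bursts that give enough active membranes, checking under the microscope that cells are breaking and filaments aren't merely shortening.

The French press is the fallback if activity stays poor, but is awkward for twelve samples daily. I'd keep the sonicator for briefly dispersing clumps, as prolonged sonication damages photosystem II. Skip lysozyme/EDTA, since the incubation lets physiology drift and EDTA removes cations that stabilise the membranes. EDTA can also strip the phycobilisome antennae and the F1 of ATP synthase, distorting your curves by reducing light capture and uncoupling electron transport.

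Any method loses some phycobilisomes, so membranes will generally need more light to saturate than cells do. Run a curve on intact filaments alongside, using the same acceptor and red light near 680 nm to favour chlorophyll excitation.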